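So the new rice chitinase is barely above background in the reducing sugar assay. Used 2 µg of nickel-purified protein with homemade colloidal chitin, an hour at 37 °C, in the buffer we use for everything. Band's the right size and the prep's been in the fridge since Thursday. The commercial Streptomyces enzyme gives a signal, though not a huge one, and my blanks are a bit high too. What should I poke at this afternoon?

I'd look at the colloidal chitin first, because high blanks and a modest positive control both point to the assay. Homemade batches can retain acid and soluble sugars. Spin some down, check the supernatant's pH and run it through your colour reaction. Wash the pellet until the washes are near the pH of your water and read like the reagent blank, then homogenise well and use about 0.5 to 1% final. Test the buffer and protein prep alone too, since additives such as DTT can raise the background.

Next is pH. Many plant chitinases work best around 4 to 6, so a general buffer at 7.5 or 8 could hide much of the activity. Compare yours with 50 mM sodium acetate at pH 5, and desalt the protein if it's still in elution buffer, as imidazole can shift the reaction pH.

You may also just have too little product, particularly with DNS, which is fairly insensitive. This afternoon, run 2 and 10 µg on washed chitin in both buffers, shaking at 37 °C, and sample at zero, one and three hours. Include substrate alone, boiled enzyme and the Streptomyces control. Spin out the chitin before heating the supernatant with reagent, and run GlcNAc standards to see what you can detect. Leave a spare set going overnight.

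If the commercial enzyme improves and yours stays flat, suspect the protein or its substrate preference. A few days in the fridge is usually fine, but spin it and remeasure the soluble concentration. Then try glycol chitin, or chitohexaose with HPLC or TLC. Activity there would mean it works but handles insoluble chitin poorly, which is common without a chitin-binding domain. Don't rely on a negative with 4-MU substrates, as many GH19 enzymes barely cut them.

If soluble substrates fail with a fresh prep too, misfolding becomes likely. Plant chitinases usually need disulfides, so I'd move to SHuffle cells or secretion from Pichia.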